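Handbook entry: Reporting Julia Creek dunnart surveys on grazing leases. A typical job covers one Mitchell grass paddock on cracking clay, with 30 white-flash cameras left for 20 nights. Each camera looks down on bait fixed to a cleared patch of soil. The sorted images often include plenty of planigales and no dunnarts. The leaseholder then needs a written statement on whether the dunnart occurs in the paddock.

The usual reasoning is that cameras able to photograph tiny planigales would surely have photographed dunnarts. However, planigales cannot show that dunnarts approach the stations, and neither can success with other dunnart species. Expect this setup to detect resident Julia Creek dunnarts about a tenth as often per night as box traps. Avoidance of the flash or bare ground is possible but untested.

1. Obtain rates from occupied sites, because only there is a blank night a known miss. If necessary, alternate cameras and Elliott traps on the same grids, removing camera bait during trapping so that it does not compete.

2. Divide independent detections by working trap-nights to get p. Require ten-minute gaps so that one visit counts once. Rough planning values are 0.0005 for cameras and 0.005 for traps.

3. Calculate P = 1 − (1 − p)^n, the chance of any detection in n trap-nights. Our 600 camera-nights give only about one chance in four. Reaching probability C takes ln(1 − C)/ln(1 − p) nights, or around 900 box-trap-nights for 99%.

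4. Recalculate with Poisson limits on the count and with doubtful images included, because small counts give unstable rates. Recaptures and sparse or patchy populations make P optimistic, so spread effort across sites and sessions.

5. Check for competing animals, because rat plagues may fill traps and favour cameras, though that evidence is anecdotal. Otherwise, set 100 box traps 50 m apart, baited with peanut butter and bacon, for seven nights in the cool, dry season. Even this can miss residents.

6. State P with every blank result so that the leaseholder can weigh it. Call the typical job above inconclusive about both presence and abundance, and recommend trapping.

The planning values rest on narrow evidence and exclude infrared and drift-fence setups. Other labs' results are mixed, so check them locally through step 1.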